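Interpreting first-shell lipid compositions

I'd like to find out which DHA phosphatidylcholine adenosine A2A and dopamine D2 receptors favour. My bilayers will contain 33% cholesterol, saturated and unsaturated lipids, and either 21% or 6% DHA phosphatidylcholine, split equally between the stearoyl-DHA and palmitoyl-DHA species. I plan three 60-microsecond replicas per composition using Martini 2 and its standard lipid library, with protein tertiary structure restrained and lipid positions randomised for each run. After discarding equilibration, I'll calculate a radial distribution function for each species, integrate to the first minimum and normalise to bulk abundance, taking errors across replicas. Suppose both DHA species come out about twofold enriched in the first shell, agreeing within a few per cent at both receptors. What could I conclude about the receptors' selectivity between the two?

Your radial distribution functions respond to where beads sit, which depends on bead types and bonded parameters. So the first thing to ask is how the model distinguishes your two lipids. They share a headgroup and a DHA chain, and differ only by two methylenes in the saturated chain. Martini 2 maps about four carbons to a bead, and its standard library represents both palmitoyl and stearoyl with the same four-bead tail. Both species therefore correspond to one topology, usually called PUPC, whatever names you give them.

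Now consider what you would see if the real receptors had no preference, and what you would see if they strongly preferred one species. In both cases the simulation would give equal enrichment, because you have divided one lipid between two labels. The remaining few per cent would be sampling noise. Randomised starts and longer runs would only tighten an agreement that was built in.

You might also wonder whether coarse-graining creates the DHA enrichment itself. Smoothed protein surfaces and approximate tail flexibility could shift its size, but Martini does give polyunsaturated and saturated tails different bead types and stiffness. A reproducible twofold enrichment is thus a real prediction of the model, and is physically reasonable for flexible chains packing against a rough protein surface.

You could conclude nothing about selectivity between stearoyl-DHA and palmitoyl-DHA phosphatidylcholine, including that the receptors treat them equally. Compare the two topology entries before running, and if they match as expected, pool them and report about twofold enrichment of DHA phosphatidylcholine, using their agreement only as a convergence check. To answer your original question, you need a model that resolves the two carbons, such as atomistic CHARMM36. An alchemical palmitoyl-to-stearoyl free-energy calculation, comparing the first shell with bulk membrane, would suit this well, since any preference is probably small and lipid exchange is slow.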